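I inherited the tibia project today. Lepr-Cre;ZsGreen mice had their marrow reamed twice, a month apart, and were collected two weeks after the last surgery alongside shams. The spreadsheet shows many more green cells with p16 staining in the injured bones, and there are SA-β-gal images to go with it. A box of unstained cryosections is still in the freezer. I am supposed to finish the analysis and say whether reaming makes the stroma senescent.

These cells are green because they, or their ancestors, once expressed Lepr. Repeated reaming drives stroma toward fat, and the resulting adipocytes stay green. With their flat nuclei and thin rims, they easily pass for stromal neighbors. They probably account for most of my spreadsheet's positives.

So the spare sections get perilipin and LepR antibodies alongside each senescence marker. I'll follow every positive nucleus through a z-stack to find its owner, then class all green cells as adipocytes, perilipin-negative LepR-positive stroma, or other.

For each mouse and class, I need total cells (N) and positive cells (P) per marrow area. P over the summed positives tells me where the signal lies, and P/N tells me how often that class is positive. I'll compare N and P/N with shams of the same sex. Extra adipocytes at a steady rate would mean a shift in composition. I can only argue for stromal senescence if the stromal rate itself rises.

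My expectation rests on limited mouse evidence, so these counts will decide. Meanwhile, I'll write "increased senescence-associated markers in Lepr-lineage cells, probably adipocytes."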